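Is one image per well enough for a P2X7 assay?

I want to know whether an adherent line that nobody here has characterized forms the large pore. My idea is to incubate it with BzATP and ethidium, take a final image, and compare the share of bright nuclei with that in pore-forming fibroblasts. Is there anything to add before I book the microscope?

Book time for movies, and buy some TO-PRO-3. A canonical large pore should let this larger dye through along with ethidium, and you can't infer one from the other. Monolayers of the human corneal line HCLE are the established example. About as many cells stain with ethidium as in fibroblasts, but staining begins later, and TO-PRO-3 is undetectable in those still attached. Your final image would miss both differences if your line shares them.

Put each dye in its own wells for both cell types, including vehicle and selective P2X7 antagonist conditions. Add 100 µM BzATP and record for 20 minutes at 37°C in 5% CO2. Note when uptake first appears and what percentage of cells stain. Ignore shedding cells, which pick up TO-PRO-3 even over a negative monolayer.

The fibroblasts must take up both dyes in an antagonist-sensitive way, or the assay needs fixing. That same pattern in your line supports the pore. If you get only ethidium, write "ethidium uptake without detectable TO-PRO-3 entry under these conditions" and leave out any claim that the pore is present or missing.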